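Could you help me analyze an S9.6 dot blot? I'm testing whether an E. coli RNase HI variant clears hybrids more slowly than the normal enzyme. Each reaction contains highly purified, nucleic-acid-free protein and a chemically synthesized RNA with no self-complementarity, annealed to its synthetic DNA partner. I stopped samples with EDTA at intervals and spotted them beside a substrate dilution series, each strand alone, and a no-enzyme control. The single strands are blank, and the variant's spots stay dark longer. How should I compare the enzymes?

Each spot arises from antibody binding to duplex that remains on the membrane, so it fades as the enzyme cuts the substrate. S9.6 can also bind double-stranded RNA. That matters in DNA extracted from cells, where structured RNA carries over unevenly and must be removed with RNase III. Your only RNA is a synthetic strand that cannot pair with itself, and it gives no signal alone. You can read the spots directly as remaining hybrid.

1. Measure an unsaturated exposure and subtract local membrane background.
2. Convert intensities to substrate amounts with your dilution series, staying within its range.
3. Confirm that the no-enzyme control holds steady, then plot the fraction remaining against time.
4. Fit the early, roughly linear decline for each protein, comparing them at equal enzyme and substrate concentrations.
5. Repeat with independent reactions and report the ratio of slopes with its spread.

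A consistently shallower slope means that the variant preparation clears hybrid more slowly under these conditions. Give the ratio as approximate, because dot blots are semiquantitative.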